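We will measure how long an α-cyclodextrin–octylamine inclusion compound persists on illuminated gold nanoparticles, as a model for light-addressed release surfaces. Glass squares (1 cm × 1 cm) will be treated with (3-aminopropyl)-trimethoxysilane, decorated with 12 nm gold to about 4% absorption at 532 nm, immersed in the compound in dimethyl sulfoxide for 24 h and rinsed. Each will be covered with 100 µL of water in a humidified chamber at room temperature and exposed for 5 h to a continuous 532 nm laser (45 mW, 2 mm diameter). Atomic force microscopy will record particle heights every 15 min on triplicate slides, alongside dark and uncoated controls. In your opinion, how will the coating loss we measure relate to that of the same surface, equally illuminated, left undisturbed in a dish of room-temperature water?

The drop and the dish should give different losses only if they expose the coating to different conditions. Temperature is the first thing to check, since a small drop under a laser for five hours might warm where a dish would not.

At 4% absorption, the gold takes up 1.8 mW, and water and glass absorb almost nothing at 532 nm. That heat escapes continuously. Even if the slide and drop lost it only to the surrounding air and chamber walls, their roughly 2 cm² of surface would shed about 2 to 3 mW per degree. The temperature would level off within minutes, roughly 1 °C or less above the room, and contact with a stage would reduce this further. The illuminated spot adds a few tenths of a degree, as it would in the dish. These changes resemble ordinary room fluctuations and are too small to disrupt the coating appreciably. Heating at an individual 12 nm particle is far smaller still at about 1.4 W/cm², and is the same in both settings.

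The smaller volume should not hold back release either. A few molecular layers over 1 cm² amount to roughly a nanomole at most, giving about 10 µM in 100 µL. That is far below cyclodextrin's solubility, so both the drop and the dish act as sinks, and the humidified chamber limits evaporation. Gentle tapping in liquid should remove little material, and the dark controls share both the scanning and the water exposure, while the uncoated slides give the bare-particle baseline.

The coating loss you measure should therefore be about the same, in rate and extent, as that of the equally illuminated surface in a dish, within the scatter among your slides.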